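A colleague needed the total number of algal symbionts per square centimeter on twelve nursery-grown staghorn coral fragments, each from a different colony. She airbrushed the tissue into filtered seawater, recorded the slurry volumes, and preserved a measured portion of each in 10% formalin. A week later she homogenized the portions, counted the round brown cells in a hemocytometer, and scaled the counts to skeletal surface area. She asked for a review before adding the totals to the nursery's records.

Her approach is sound. Counting preserved symbionts by appearance becomes a problem when the result is meant to show how many were alive, because dead cells can look intact. That question would call for trypan blue, which Symbiodiniaceae fixed alive in 10% formalin reportedly still exclude, along with fixed healthy and heat-killed controls. She wants total cells per unit area, however. A recognizable symbiont belongs in that total whatever its condition at fixation, so an unstained count is the right measurement.

She can finish in the usual way.

1. Confirm that the slurry volume, subsample volume, added fixative volume and surface area are recorded for every fragment.
2. Homogenize each preserved portion for about five seconds in a fume hood, and mix it again just before loading, since the cells settle.
3. Make eight chamber counts under brightfield with a 20× objective. Include round cells about 6–12 µm across with visible organelles and a prominent pyrenoid or accumulation body. Inspect doubtful objects at higher magnification, and apply one consistent rule to cells touching grid lines.
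4. Multiply the mean count per large square by 10,000 to obtain cells per milliliter, assuming a standard square of 1 mm² and a depth of 0.1 mm.
5. Correct for the fixative by multiplying by the final preserved volume divided by the subsample volume.
6. Multiply by the whole slurry volume in milliliters, and divide by the skeletal area in square centimeters.
7. Summarize across the twelve colonies, using one value for each. Repeated chamber counts improve precision but add no biological replicates.

If her existing counts were made this way, nothing needs repeating. She should enter the values as total symbiont cells per square centimeter.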